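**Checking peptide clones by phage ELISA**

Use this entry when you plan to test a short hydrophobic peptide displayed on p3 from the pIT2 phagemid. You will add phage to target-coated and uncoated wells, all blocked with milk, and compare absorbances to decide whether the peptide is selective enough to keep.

Reclone any such peptide that sticks to milk-only wells onto three alanines before rejecting it or building a library.

1. Replace the 27-residue His/myc linker by inverse PCR, because it can make a selective peptide look sticky. Whether length or tags matter is unsettled, but this removes both.
2. Detect with anti-phage antibody, since the tags are gone.
3. Retest on both well types, including non-displaying phage, because lower background with retained binding is established for just one human IgG ligand.
4. Keep the peptide if target wells now stand clear.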